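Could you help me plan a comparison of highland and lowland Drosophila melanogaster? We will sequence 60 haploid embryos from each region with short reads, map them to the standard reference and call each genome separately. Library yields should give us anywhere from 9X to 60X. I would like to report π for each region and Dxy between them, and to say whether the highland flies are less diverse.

Let each pair of genomes use its own shared sites. It is tempting to equalize the libraries by requiring calls in all or nearly all embryos, but that preferentially removes variable positions. Requiring all 120 would sacrifice most variation and draw the genomes toward the reference, while making the depth trend look better.

Start by quality-masking each genome separately. For every pair, divide differences by positions called in both, counting invariant positions too.

Next, plot within-region distance and distance to the reference against depth, with and without the completeness requirement. Reject the requirement if per-site diversity drops or genomes move toward the reference.

Depth still needs handling, since shallow genomes look too similar to others even when nearly complete. Find where the unfiltered curve levels off, keep the embryos above that point, and replot. Above 25X works in such flies, but let your own curve set the cutoff.

Average the remaining distances within regions for π and across regions for Dxy. Expect a modest slope to persist, and call the highland flies less diverse only if the gap exceeds what that slope could explain.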